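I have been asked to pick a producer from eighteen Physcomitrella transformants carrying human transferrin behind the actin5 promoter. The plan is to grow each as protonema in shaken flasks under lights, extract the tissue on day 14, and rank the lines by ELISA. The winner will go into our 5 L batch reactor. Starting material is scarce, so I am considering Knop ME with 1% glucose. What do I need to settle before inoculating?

The medium matters most, and the glucose has to go. In at least one actin5 line of this moss, two weeks on 1% glucose leaves less than a tenth of the usual measurable product per gram, without detectably more tissue. If my transformants respond that way, I could be ranking signals near the assay floor, or ranking their responses to sugar.

Sucrose is no safe substitute. In that same line, sucrose-adapted cultures look normal after a week, but the signal is gone by week two or three. A quick pilot could reassure me wrongly.

First, I will bulk up all eighteen in sugar-free Knop ME in the light, waiting another passage if I need more material.

Second, I will start replicate flasks with equal amounts of tissue and matched lighting. On day 14 I will weigh each harvest, extract it, and run the ELISA with untransformed moss as a blank. Product per gram multiplied by harvest mass gives the total I will rank on.

Third, I will grow the best few with and without the auxin NAA at 10 µM. It can lift product per gram about fivefold after a week in flasks, and it helps more than one actin5 line, so it is well worth trying on mine.

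Fourth, if we still want sugar for the winner, I will split one inoculum into three flasks with it and three without, under the same lamps, and compare totals on our planned harvest day. Sugar stays only if it comes out ahead and does so again after a further passage in it.

Finally, the reactor needs its own schedule. NAA on day 3 can double total product despite costing roughly two fifths of peak biomass, and I should watch for a product peak around days 7 to 9. I will rank without sugar, then run the winner with day 3 NAA beside an untreated batch.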